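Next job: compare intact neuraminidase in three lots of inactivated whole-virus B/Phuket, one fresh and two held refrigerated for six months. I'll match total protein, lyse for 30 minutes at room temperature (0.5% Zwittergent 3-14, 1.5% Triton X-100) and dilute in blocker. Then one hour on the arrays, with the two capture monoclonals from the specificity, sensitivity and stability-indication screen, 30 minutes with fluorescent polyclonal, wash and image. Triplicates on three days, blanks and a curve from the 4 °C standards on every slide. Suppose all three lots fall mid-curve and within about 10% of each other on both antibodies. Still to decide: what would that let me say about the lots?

I first ask what lets this assay stand for intact neuraminidase. It needs capture antibodies that prefer the native protein, lysis that releases it without unfolding it, and a standard that behaves like the samples. Such assays are designed for influenza vaccine antigen, and inactivated whole virus fits: the enzyme sits in a lipid envelope that these detergents dissolve, and no adjuvant is mentioned that might hold it back.

My main concern would be antibodies that also bind denatured protein, making a degraded lot look sound. The polyclonal may well do so, but it can only label what the monoclonals capture, and those came through a stability-indication screen. Forced degradation need not reproduce every change during refrigeration. Still, hiding a substantial loss would require both antibodies to miss the same damage, despite being selected to detect damage. I think that is unlikely.

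Could the refrigerated standards have declined too? That would inflate the absolute values, but it would affect all three lots alike. The fresh lot on the same curve preserves the comparison, and mid-curve readings rule out saturation as the reason for agreement.

I also notice that these are different lots, matched by total protein. The older ones could have started richer and decayed to the fresh lot's level. That would take a coincidence in both, and would not change their present equivalence, but it prevents me from calculating an exact loss over time.

I would say that the two stored lots contain about as much antigenically intact neuraminidase per unit of total protein as the fresh lot, within roughly 10%. That is consistent with little or no loss over six months of refrigeration. A true decay rate would need each lot's starting value, and claims about enzyme activity or immunogenicity would need those measurements.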